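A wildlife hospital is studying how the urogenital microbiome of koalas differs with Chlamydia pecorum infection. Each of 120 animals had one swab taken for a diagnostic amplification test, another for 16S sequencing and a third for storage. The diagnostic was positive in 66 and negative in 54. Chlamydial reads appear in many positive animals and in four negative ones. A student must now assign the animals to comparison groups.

Such data arise in two ways. Reads can stray between samples during processing, or an infected animal's diagnostic swab can collect too little target while another swab collects enough.

**Question 1. The diagnostic has the better detection limit. Why not discard the four animals' reads?**

A detection limit says nothing about whether the swab picked up the organism. Where infection is common, even occasional misses make up a noticeable share of negatives. That share is p(1−Se)/[p(1−Se)+(1−p)Sp], for prevalence p, clinical sensitivity Se and specificity Sp. With p at 0.55 and Sp near 1, assumed sensitivities of 0.95 and 0.90 give about 6% and 11%, or three to six koalas. Missed infection is enough to explain four, so discarding the reads risks keeping infected controls.

**Question 2. How should the student establish their status?**

She should check that her database can assign C. pecorum and search every library for its variants. She should then extract the stored swabs separately and run species-specific qPCR in replicate, alongside blanks and koalas negative by both methods. Similar positivity in those koalas would undermine confirmation. Comparable reads in sequencing blanks, or reads that track heavily infected neighboring samples, would favor contamination. Testing is essential because the evidence that such cases usually confirm is limited and concerns human chlamydia.

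**Question 3. How should she build and check the final groups?**

Confirmed animals join the infected group, and their first labels are retained for a sensitivity analysis. Diagnostic positives remain infected even without reads, since sequencing is less sensitive overall. Upper reproductive tract status needs separate evidence, and animals lacking it are excluded only from analyses of spread. Among infected animals, read abundance should rise with qPCR burden, though loosely. Neither measurement shows that the organisms were alive.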